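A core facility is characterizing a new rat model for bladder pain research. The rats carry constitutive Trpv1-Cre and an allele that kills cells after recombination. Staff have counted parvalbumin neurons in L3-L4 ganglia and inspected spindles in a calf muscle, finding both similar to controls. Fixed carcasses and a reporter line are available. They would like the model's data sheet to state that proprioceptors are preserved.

A ganglion count is a sum over proprioceptors serving different muscles, and these groups express different genes before birth. Cre converts even brief expression into a permanent change, so it can remove one group and leave its neighbors. In mice, embryonic Trpv1 marks proprioceptors that supply back muscles and contact the median motor column.

Let a control ganglion contain N proprioceptors, with a share s serving the back. If a fraction k of these dies and the others survive, the remaining count is N − Nsk. Dividing the deficit by N gives:

Fractional loss = s × k.

In mice, s is roughly 0.1 at L3-L4 and 0.6 in mid-thoracic ganglia. Supposing k = 0.5, the lumbar count drops 5%, easily hidden by variation between animals, while the thoracic count drops 30%. For calf spindles, s = 0, so they look normal whatever k is. The facility must therefore sample where s is large, always against littermates.

1. Count T6-T9 and L3-L4 ganglia separately. Pair parvalbumin with Runx3 to exclude cutaneous cells that would dilute the difference.
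2. Label erector spinae and calf muscle for VGLUT1 and neurofilament. Tally innervated spindles and tendon organs in matched regions. Use totals, because an unformed spindle vanishes from both halves of a percentage.
3. Label thoracic and lumbar cord for VGLUT1 and ChAT. Count boutons on motor neuron somata and proximal dendrites by column. Lumbar sections offer the median and limb-supplying lateral columns side by side.
4. Cross the driver to the reporter. The labeled fraction of proprioceptors at each level estimates the loss if every recombined cell dies. Adult TRPV1 staining cannot recover this history.

Selective loss predicts fewer thoracic neurons, back endings and median column boutons, with limb values preserved. The mouse evidence establishes neither k nor the pattern in rats, so the data sheet should await these measurements.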